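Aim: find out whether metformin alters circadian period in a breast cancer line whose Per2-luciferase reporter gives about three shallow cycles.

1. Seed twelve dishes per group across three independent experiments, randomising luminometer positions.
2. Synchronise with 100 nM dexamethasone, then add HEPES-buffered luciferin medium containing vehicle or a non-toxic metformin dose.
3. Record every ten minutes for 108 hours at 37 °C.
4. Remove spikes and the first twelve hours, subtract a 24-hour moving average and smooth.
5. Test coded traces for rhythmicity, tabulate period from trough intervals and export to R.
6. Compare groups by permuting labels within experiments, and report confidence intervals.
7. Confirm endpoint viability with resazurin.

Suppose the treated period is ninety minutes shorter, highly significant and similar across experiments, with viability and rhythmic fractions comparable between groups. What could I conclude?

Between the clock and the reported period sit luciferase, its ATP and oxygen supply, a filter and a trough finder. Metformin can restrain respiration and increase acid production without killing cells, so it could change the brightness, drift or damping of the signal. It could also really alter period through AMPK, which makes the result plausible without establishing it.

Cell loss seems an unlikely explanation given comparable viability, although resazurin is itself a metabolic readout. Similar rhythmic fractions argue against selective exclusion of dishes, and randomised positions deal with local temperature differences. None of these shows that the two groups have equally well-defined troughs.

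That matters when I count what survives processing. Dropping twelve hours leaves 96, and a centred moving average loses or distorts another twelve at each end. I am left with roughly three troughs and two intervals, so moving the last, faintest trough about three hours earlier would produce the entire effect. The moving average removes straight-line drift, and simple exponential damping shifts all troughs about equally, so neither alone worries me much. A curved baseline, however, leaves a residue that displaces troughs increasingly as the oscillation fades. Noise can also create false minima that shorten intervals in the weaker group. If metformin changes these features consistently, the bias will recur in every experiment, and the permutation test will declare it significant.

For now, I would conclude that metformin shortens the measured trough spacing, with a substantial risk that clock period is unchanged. What must be true for trough spacing to equal period? Each cycle has to repeat the shape of the last. That feels safe because strong rhythms nearly do, making the choice of landmark unimportant. Three shallow, fading cycles offer no such assurance. A late cycle that widens or becomes lopsided can move one landmark earlier and another later, so the same dishes could show significant shortening or lengthening depending on what I measure. A cosine fit cannot arbitrate alone, since it also assumes a fixed shape.

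I would therefore estimate period separately from peaks, troughs, rising crossings, falling crossings and a damped cosine, all over hours 24 to 96, and repeat the permutation test for each, correcting for five comparisons. If the directions agree, I would report shortening with its range of sizes. A trough-only effect would remain tentative, and significant opposing effects would leave the question unresolved.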